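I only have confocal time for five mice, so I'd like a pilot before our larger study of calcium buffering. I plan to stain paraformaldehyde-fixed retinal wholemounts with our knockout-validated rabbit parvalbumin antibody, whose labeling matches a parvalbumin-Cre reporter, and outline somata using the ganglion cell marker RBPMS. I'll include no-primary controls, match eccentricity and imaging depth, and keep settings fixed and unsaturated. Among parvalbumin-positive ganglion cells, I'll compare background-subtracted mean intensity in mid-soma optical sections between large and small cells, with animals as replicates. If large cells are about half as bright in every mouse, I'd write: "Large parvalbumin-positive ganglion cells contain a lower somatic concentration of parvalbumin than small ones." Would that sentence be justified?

The measurement is bound antibody per optical volume, whereas the sentence concerns protein concentration. The inference requires a given amount of parvalbumin to yield the same signal in large and small cells.

The knockout and reporter establish what the antibody recognizes and in which cells. No-primary controls address autofluorescence and nonspecific secondary binding, while matched depth, eccentricity and settings cover the main imaging biases. A confocal section about a micrometer thick fits inside even a small soma, so path length cannot explain a twofold difference. Blurring at the outline would tend to dim small cells more, which is the wrong direction. A consistent effect in five mice is also adequate for a pilot.

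The remaining steps are chemical. Paraformaldehyde immobilizes parvalbumin, but it also modifies epitopes and builds a crosslinked mesh through which the antibody must pass. Retention and access need not be equal across cell types. Moreover, parvalbumin changes conformation with ion binding, and antibodies to calcium-binding proteins can prefer one form, often the calcium-loaded one. The antibody may therefore report calcium occupancy as well as abundance. Dissection and fixation can let calcium into cells, and crosslinking may preserve the resulting state.

This would cancel if it affected both groups equally. However, large and small ganglion cells belong largely to different types, with different firing, calcium handling and surface-to-volume ratios. At equal influx per unit membrane, a soma of half the diameter receives twice the calcium load per unit volume. Small cells could thus stain more brightly with the same parvalbumin concentration. Whether this antibody behaves that way is unknown, but nothing stated excludes it. A conformation-sensitive antibody would still be blank in the knockout, match the reporter and repeat its bias in every mouse. For a study of calcium buffering, confusing occupancy with abundance would matter directly.

The concentration sentence would therefore not be justified. The pilot should run as planned and, if the difference appears, be reported as follows: "Large parvalbumin-positive ganglion cells show about half the somatic parvalbumin immunofluorescence of small ones." Before the larger study treats this as concentration, it should be confirmed independently of fixation and conformation, for example by targeted mass spectrometry of size-sorted, reporter-positive ganglion cells, normalized to cell volume.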